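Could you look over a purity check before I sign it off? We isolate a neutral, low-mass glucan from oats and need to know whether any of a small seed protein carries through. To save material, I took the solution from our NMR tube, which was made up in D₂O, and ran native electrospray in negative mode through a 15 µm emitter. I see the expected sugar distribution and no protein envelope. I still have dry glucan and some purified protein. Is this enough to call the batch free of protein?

It is not enough, because a contaminated batch could give that same spectrum. Heavy water can suppress protein anions almost completely while sparing neutral polysaccharides. Sodium adducts seem to scatter the protein signal into the baseline. Extremely acidic proteins may escape, but moderate acidity offers no assurance.

1. Above all, dissolve dry glucan in H₂O and repeat the measurement at the original concentration and emitter size.
2. Spike a fixed amount of your protein into glucan at 0, 10, 25, 50 and 90% D₂O. The effect is documented for only a few proteins, and this will show whether yours is susceptible.
3. Acquire replicates in both polarities, leaving the emitter and tuning unchanged between polarities. Divide each component's best signal-to-noise in H₂O by that at each D₂O level. A mainly negative-mode loss with accumulating adducts, roughly 22/z apart, implicates the solvent.
4. To reexamine the NMR solution, use a 1 µm emitter, with ammonium acetate or about 100 V of source activation if needed. Expect only some signal back.

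Base your sign-off on the H₂O spectra, and quote a detection limit from progressively smaller spikes.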